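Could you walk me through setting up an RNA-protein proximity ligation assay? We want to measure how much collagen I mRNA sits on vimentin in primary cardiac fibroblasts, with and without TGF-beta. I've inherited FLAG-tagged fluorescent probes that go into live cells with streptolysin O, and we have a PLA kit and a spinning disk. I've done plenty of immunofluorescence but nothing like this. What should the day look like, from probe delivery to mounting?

Allow about seven hours, or two days with overnight primaries. Pretreat with TGF-beta (5 ng/mL, 24 to 48 hours).

1. Activate streptolysin O with TCEP. Rinse cells in calcium-free PBS, then add about 0.2 U/mL with 30 nM probes in Opti-MEM for 10 minutes at 37°C. Titrate each lot.
2. Recover in complete medium for 15 minutes.
3. Fix in methanol for 10 minutes, then acetone for two, both at −20°C. Wash three times in PBS and block for an hour, all RNase-free. Formaldehyde can lower vimentin PLA signal even when staining looks fine, so compare both by PLA in your pilot.
4. Add mouse anti-FLAG and rabbit anti-vimentin for an hour, piloting 1:500 to 1:5,000.
5. Incubate humidified at 37°C with PLA probes (60 minutes), ligase (30) and polymerase (100), washing between.
6. Finish the washes and mount with DAPI.

Include untagged, scrambled and single-primary controls. Collect z-stacks and also normalize dots to probe fluorescence, because TGF-beta raises collagen mRNA itself.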